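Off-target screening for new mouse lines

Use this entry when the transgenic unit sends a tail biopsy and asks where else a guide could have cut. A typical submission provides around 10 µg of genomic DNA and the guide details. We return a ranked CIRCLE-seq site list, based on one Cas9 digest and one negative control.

1. Plan on enzymatic fragmentation of 3.5–4 µg per reaction. The familiar 25 µg requirement assumes sonication, and switching can raise recovery enough to make a biopsy usable. This choice matters most.
2. Elute without EDTA, which would inhibit digestion.
3. Time the digestion on matching spare DNA, aiming for 300 bp, because extraction conditions affect the rate.
4. Fragment, repair, A-tail and ligate uracil-containing stem-loop adapters. Add lambda exonuclease and exonuclease I to destroy incompletely capped molecules.
5. Prepare ligatable ends with USER and polynucleotide kinase, then ligate at 5 ng/µL to favour self-closure. Clear linear leftovers with Plasmid-Safe DNase.
6. Record circle mass over input mass, since the expected gain rests on little evidence and correct sizing does not ensure yield. Ask for another biopsy only when 500 ng divided by this ratio exceeds the submission.
7. Incubate 250 ng in 100 µL with 90 nM Cas9 and 90 nM guide, omitting them from the control, and sequence both libraries. Verify candidates by amplicon sequencing alongside wild-type DNA, because cutting in a tube does not establish editing in a mouse.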